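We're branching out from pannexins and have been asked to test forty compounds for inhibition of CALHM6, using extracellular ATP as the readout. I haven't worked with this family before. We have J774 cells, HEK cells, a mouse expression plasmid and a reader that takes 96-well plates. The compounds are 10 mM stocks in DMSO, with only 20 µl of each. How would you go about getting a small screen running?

I'd use the J774 cells, collecting ATP during stimulation, and establish a CALHM6-dependent signal before touching the compounds. Brief calcium removal, the usual CALHM1 assay, gives no detectable release through CALHM6 even in transfected HEK cells, probably because it stays intracellular until recruited to the surface.

As a starting point, seed 50,000 cells per well. Add 100 ng/ml LPS, 50 µg/ml poly(I:C) and 1 mM ARL 67156 together in low-serum medium with normal calcium, and leave for three hours without washing. Release is slow, so the ARL 67156 must stay throughout to limit breakdown, including in unstimulated wells. These are primary macrophage conditions and may need adjusting for J774. Compare one to four hours, with and without overnight induction by 10 ng/ml IFN-γ, gently collecting half the supernatant, spinning it and reading fresh. Confirm dependence by knockout or knockdown, as there's no established selective blocker, and aim for a Z′ near 0.5, though the window may be only about twofold.

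Dilute 2 µl of each stock to 1 mM in DMSO, then screen at 5 µM with a 30-minute preincubation, in triplicate on two days. Match the 0.5% DMSO in stimulated and unstimulated controls on every plate. This leaves 18 µl for dose-response curves.

Check each compound against cell-free ATP for luciferase inhibition, and measure viability. For hits, also check TNF and CALHM6 levels, since blocking TLR signalling would mimic channel inhibition, and use your pannexin assay for selectivity.

Use HEK cells for confirmation only if a pilot shows release above empty vector, which is unlikely. Claiming direct block will need electrophysiology, best done in oocytes, where mouse CALHM6 reaches the surface.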